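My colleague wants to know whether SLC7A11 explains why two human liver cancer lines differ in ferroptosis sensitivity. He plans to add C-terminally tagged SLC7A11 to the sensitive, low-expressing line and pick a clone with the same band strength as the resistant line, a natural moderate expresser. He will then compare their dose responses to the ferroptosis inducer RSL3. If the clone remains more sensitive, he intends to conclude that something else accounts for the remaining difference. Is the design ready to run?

The detail that stands out is that one band will come from an added, tagged transporter and the other from the native protein. Between unmodified lines, abundance is a fair rough guide to cystine uptake. A low-expressing human cancer line given tagged SLC7A11, though, can require more protein to match a naturally moderate line's uptake. His clone could stay sensitive simply because it still imports less cystine, and he would wrongly credit another mechanism.

He should revise the selection as follows.

1. Measure the resistant line's uptake relative to the sensitive parent, and make that the target. Medium with 5 µM cystine and 0.04 µCi of [14C]cystine in 12-well plates is suitable. Use unstressed cultures, since peroxide stress elevates uptake, and verify specificity with erastin in separate wells.

2. Retain clones at several expression levels, including at least one that outstrips the resistant line on the blot.

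3. Measure their uptake alongside both original lines.

4. Divide each uptake per microgram of lysate protein by the loading-normalised SLC7A11 signal from a shared, unsaturated blot. If the clones reproducibly score below the resistant line, his original rule would have undershot.

5. Choose and label the clone by uptake, accepting a stronger band where that is what the match takes.

Will this be sure to settle things? He can depend on uptake matching to remove unequal baseline import as an explanation, whatever causes the extra protein requirement. It doesn't promise equal ferroptosis sensitivity in two different backgrounds, which is what his experiment will test. Removing the tag is no dependable shortcut, because the tag is only a possible cause and an untagged clone would need the same uptake check.

He should run the uptake assay first and begin the RSL3 curves once he has a clone that imports like the resistant line.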